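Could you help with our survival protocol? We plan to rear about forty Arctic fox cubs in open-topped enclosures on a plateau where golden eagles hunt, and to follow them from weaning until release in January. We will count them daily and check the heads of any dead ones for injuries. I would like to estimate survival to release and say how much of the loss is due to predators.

Your counts will give survival, but head checks may understate predation. Golden eagles kill some captive Arctic foxes without piercing the skull, leaving punctures on the back of the neck and shoulders. Skin that area on every dead cub. Open the mouth as well, even on scant remains, because some victims, juveniles included, have feathers there. Have those identified, but regard them only as a pointer, since feeding birds might leave them. Attribute deaths using wounds, tracks and camera pictures, and give unexplained losses their own column in your survival table.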